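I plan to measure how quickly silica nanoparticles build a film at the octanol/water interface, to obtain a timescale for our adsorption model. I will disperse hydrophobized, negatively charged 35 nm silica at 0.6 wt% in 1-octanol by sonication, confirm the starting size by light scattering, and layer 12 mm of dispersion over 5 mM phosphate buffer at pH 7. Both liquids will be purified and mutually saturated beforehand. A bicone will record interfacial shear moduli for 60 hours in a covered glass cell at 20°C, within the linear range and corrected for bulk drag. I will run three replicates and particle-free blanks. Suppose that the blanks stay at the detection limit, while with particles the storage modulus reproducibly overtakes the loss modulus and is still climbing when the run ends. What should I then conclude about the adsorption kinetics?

At 0.6 wt%, about ten microns of dispersion holds enough silica for a monolayer, and 35 nm particles should diffuse that far through octanol in roughly a minute. A modulus still rising at 60 hours therefore needs another explanation. An adsorption barrier is possible, since negative particles are approaching an interface that is probably negative too, but an already populated film could also be slowly stiffening.

The blanks argue against contamination from the liquids or cell, although they would miss hydrophobizing agent shed by the particles. The cover limits evaporation, presaturation removes most solvent transfer, and staying in the linear range makes it unlikely that the bicone builds the film.

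I am less comfortable about the buffer. It fixes the pH, but it also offers a large reservoir of ions to a solvent polar enough to accept a few. If charge helps keep my particles apart, even slight uptake could weaken their repulsion. Wet octanol also carries plenty of water, which may collect on residual silanols and bridge particles together. Presaturation would not prevent slow aggregation in that environment, and sizing just after sonication would not reveal it.

That matters because the octanol is on top, making my interface the floor of a settling column. Single particles should fall only about 20 microns during the run, which diffusion easily overwhelms. Loose micron-sized clusters could fall millimetres, and the column contains over a thousand monolayers' worth of silica. A small fraction arriving as sediment could give a reproducible, steadily stiffening layer with perfectly clean blanks. My drag correction assumes uniform liquids, so it would assign that layer's stiffness to the interface.

Column height should help separate these readings. Diffusion reaches only about a millimetre in 60 hours, so adsorption and ageing should barely differ between 4 and 12 mm of dispersion, whereas a deposit should grow larger under the taller column once clusters fall that far.

I would conclude only that an elastic, particle-dependent layer develops at or near the interface. Settling is a serious possibility, though unproven, and I am confident that the crossover alone cannot supply an adsorption time. I will keep it out of the model and repeat at those two heights, following particle size in the octanol over buffer throughout the run.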